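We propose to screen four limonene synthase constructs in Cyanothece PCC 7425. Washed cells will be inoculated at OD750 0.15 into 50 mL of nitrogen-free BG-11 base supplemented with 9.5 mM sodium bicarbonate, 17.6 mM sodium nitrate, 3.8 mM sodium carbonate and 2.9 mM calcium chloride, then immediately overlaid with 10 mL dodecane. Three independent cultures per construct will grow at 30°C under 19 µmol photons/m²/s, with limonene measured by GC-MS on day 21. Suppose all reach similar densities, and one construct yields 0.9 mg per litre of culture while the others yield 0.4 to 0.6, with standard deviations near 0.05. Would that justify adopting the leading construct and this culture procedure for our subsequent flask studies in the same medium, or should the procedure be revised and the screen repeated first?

Your lead is at least 0.3 mg per litre, and with three cultures and standard deviations near 0.05, the standard error of that difference is about 0.04. Noise is an unlikely explanation, so what matters is whether the procedure could have favoured one construct misleadingly.

I would look first at the calcium and carbonate, because at those concentrations they can precipitate. That could remove some dissolved carbon and add turbidity to your OD750. But every construct gets the same medium, and your result is per litre of culture, so it does not depend on an optical estimate of biomass. The carbonate also makes the medium alkaline, which cyanobacteria generally tolerate well. The nitrogen-free base does not imply starvation either, since 17.6 mM nitrate restores the usual BG-11 level.

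Then there is the dodecane. Besides trapping limonene, it covers the surface, may alter gas exchange, and contacts freshly washed, dilute cells. If it prevented cultures from establishing, delaying the overlay would make sense. Yet you are supposing that all grow to similar densities and produce reproducibly, and a delay would let early limonene escape. Solvent impurities could contribute a GC-MS background, but a shared background would not create a gap between constructs.

The dim light and finite carbon supply may cap the titres, and a day 21 reading reflects accumulated product rather than peak rate. The ranking might therefore change in a bright, gassed reactor. Your next studies, however, use flasks and this same medium, which are the conditions you will have tested.

On those results, I would adopt the leading construct and keep the procedure, without repeating the screen. I am confident in that choice for the flask work you describe.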